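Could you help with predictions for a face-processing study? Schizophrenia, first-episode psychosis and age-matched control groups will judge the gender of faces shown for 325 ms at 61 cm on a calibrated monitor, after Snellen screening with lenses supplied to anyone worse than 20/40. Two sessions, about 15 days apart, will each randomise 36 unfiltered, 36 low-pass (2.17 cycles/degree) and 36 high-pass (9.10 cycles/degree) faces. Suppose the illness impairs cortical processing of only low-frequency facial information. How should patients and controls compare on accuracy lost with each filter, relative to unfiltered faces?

It helps to put the filters and the eyesight threshold in the same units. Acuity of 20/20 corresponds to resolving roughly 30 cycles/degree, and 20/40 to roughly 15. Your low-pass faces, below 2.17, sit comfortably within either limit. Your high-pass faces begin at 9.10, leaving someone who just passes screening less than an octave of usable detail. Moreover, those limits apply to high-contrast targets viewed at leisure, whereas fine facial detail is faint and lasts only 325 ms here.

Could the remaining blur be large enough to matter? As a rough estimate, three quarters of a dioptre of defocus, compatible with about 20/30 to 20/40, reduces contrast by only 10–20% at 2 cycles/degree but severalfold near 9. Unfiltered faces retain their coarse cues and should stay near ceiling, so subtracting their accuracy will not remove this selective cost. Mild myopes may be in focus at 61 cm, but astigmatism and inadequate near correction will still blur the screen.

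This would cancel between groups if their acuity matched. However, people with schizophrenia tend to have poorer acuity and less up-to-date correction, and age matching does not fix that. Your procedure leaves differences of up to three chart lines from 20/20 uncorrected. A group difference of even one line could plausibly affect such near-threshold images, although its cost in accuracy needs measuring.

Patients should therefore lose more accuracy than controls with low-pass faces, but you cannot count on equal high-pass losses. They may well lose more there too, for optical reasons, making a purely low-frequency cortical deficit look general or, with enough blur, reversed. Measure logMAR acuity at 61 cm, correct everyone to their best acuity, and match or adjust for what remains, ideally also checking contrast sensitivity near 9 cycles/degree. With vision matched, the extra loss should be confined to low-pass faces.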